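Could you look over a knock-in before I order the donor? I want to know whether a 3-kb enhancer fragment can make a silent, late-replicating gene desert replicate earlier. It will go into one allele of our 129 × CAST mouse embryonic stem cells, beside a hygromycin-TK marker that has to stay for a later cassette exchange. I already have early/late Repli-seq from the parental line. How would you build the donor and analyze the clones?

Most people would reach for the standard mouse PGK cassette, but that promoter can itself make a late domain replicate earlier, probably through transcriptional elongation. Your enhancer could get credit for the marker's effect.

Drive hygromycin-TK with human PGK, which supports selection and rarely shifts timing when its transcript is short. Sequence the promoter to confirm its species. Keep the transcript around 2 kb, end it with a polyA signal, and avoid aiming it into a long gene, since even human PGK can advance timing when it drives a long transcript.

The two promoters have been compared directly at only one locus, so also make a cassette-only line at yours. With biological replicates, calculate log2(early/late) for each allele in 50-kb bins. The advance is (edited allele minus homolog) minus the same difference in parental cells. Test individual bins and the domain average.

The cassette-only advance should stay within replicate variation. If it does not, redesign or excise the marker. Check both lines for readthrough by allele-resolved nascent RNA sequencing, and if the enhancer raises transcription, remove the cassette before claiming an independent timing effect.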